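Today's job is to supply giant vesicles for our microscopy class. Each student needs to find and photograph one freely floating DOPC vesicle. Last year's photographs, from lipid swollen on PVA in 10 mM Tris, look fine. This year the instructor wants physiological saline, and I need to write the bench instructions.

Most people would tap the dish, as works in dilute buffer. In saline, though, I expect crowded hemispheres stuck to the PVA, which tapping would release as dense clusters. I'll give them room by spreading very little lipid, starting near 1.3 µg/cm². Then I'll free them by gently pipetting 200 µl up and down just above the surface. My instructions will forbid tapping and sonication, which leaves vesicles small and damaged. The amount is only a guide, so I'll examine a transferred sample before class and reduce it if rings cluster.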